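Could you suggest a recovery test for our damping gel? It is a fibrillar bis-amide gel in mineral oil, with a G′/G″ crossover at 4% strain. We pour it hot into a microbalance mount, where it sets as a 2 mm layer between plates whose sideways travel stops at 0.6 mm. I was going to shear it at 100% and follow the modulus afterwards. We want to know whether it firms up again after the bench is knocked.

Your proposed test fits the job. Recovery after 100% strain can flatter a fibrillar gel that will later be spread, because several hundred percent may destroy a network that survives milder flow. Your gel sets in place, however, and the stops limit its strain to 0.6/2, or 30%.

Record a stable G′ at 1 Hz and a small strain in the linear range. Apply 100% for 10 minutes, then return to the small strain for 50 minutes. Run three cycles, and report each recovered G′ as a percentage of the initial value, stating the strain and timings.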